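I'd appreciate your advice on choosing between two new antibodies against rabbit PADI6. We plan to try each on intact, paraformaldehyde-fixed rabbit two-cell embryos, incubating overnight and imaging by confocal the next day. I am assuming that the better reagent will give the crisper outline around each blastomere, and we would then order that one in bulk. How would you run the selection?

Don't rank them by outline. In mouse two-cell embryos, overnight incubation gives PADI6 a cortical ring that misrepresents its location, so you might reward an artifact. Laboratories get differing results, and your species and antibodies need their own check.

From one freshly fixed batch, test each antibody both immediately, for an hour at room temperature, and overnight. Keep imaging settings matched. Discount outlines seen only overnight, and verify any that appear promptly by staining sections. Base your purchase on the same-day images together with your usual specificity controls.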